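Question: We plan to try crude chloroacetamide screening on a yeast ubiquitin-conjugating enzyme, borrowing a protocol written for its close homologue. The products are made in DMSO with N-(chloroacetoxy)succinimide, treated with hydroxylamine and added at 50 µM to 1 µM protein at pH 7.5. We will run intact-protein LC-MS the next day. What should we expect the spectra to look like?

Best answer: That depends partly on the other ingredients, because you are handing the assay an entire reaction mixture. Whatever rides along can suppress detection, even with plenty of target present. People measuring a sugar polymer from diatoms meet this when their detection enzymes give nothing until the sample is purified, possibly because neighbouring polymers block them.

In your wells I would watch the hydroxylamine. You may get clean parent and single-adduct peaks, or you may get very little protein signal and wrongly decide that the enzyme can't be screened. The quench does this to the deubiquitinase OTUD7B while sparing its close homologue OTUD7A. The mechanism is unsettled, so I can't predict your enzyme's response.

Find out with four full-length incubations: DMSO, hydroxylamine only, quenched amine-free mixture and unquenched amine-free mixture. Look at raw intensity as well as mass. If hydroxylamine lowers it, screen without quenching, as long as the fourth sample remains mostly unmodified. Run reagent-only controls, accept only single labelling, and verify hits with pure compounds.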